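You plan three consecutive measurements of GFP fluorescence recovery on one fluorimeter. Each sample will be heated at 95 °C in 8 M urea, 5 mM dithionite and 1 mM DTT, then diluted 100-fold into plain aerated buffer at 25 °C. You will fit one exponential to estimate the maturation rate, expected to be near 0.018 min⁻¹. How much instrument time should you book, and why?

Model answer: The schedule rests on describing all recovery by one process. If separate populations brighten by different limiting steps, a fit that lumps them together returns a distorted rate. This is a risk in ordinary GFP refolding, where most molecules need only fold, but 10–20% of recovery probably awaits maturation and must be fitted apart from folding.

These samples, however, are denatured with dithionite, which reduces the mature chromophores. All of the signal must now wait for oxidation, which is much slower than folding. No separate population lights up through folding alone, so the standard single exponential is suitable and its rate sets the schedule.

The half-time is 0.693/0.018, or about 39 minutes. Five half-times take about three and a quarter hours, so book roughly ten hours for the three runs, plus handling time.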